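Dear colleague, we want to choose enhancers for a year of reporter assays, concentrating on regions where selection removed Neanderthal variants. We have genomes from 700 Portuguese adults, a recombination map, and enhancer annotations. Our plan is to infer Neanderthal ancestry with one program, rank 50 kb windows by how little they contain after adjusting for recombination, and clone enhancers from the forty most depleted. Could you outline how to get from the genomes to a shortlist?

Find out whether the ranking belongs to the genomes or to the program before you order constructs. In people of European descent, Neanderthal maps from different programs agree only weakly at tens to hundreds of kilobases, which includes your window size. Good agreement comes above several megabases. Some maps also correlate negatively with recombination at the finest scales, so your adjustment could depend on the program too.

1. Calculate ancestry frequency from average posterior probabilities and again from thresholded segments. A difference warns of trouble, but a match does not rule it out.
2. Process the same 700 people with a second program. Spend your effort here, since this is what tests agreement.
3. Interpolate all maps and recombination onto a uniform grid, and consider capping extreme recombination rates.
4. Decompose each chromosome with the maximal overlap Haar wavelet transform. This stops shared broad trends from passing for agreement at 50 kb.
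5. For every scale, correlate coefficients between maps, and between each map and recombination. Weight by chromosome length, and estimate errors by withholding chromosomes one at a time.
6. Before interpreting a negative fine-scale correlation, give both programs hybrid genomes simulated with your recombination map and no selection. If only the calls, and not the true ancestry, show it, the programs are biased and you should not attribute yours to selection.

If the maps agree at 50 kb and relate to recombination consistently, rank your windows. Otherwise, the first thing to try is ranking larger regions at a scale that passes.

**Follow-up:** Can we count on the larger regions to give us the right targets?

**Answer:** No. That fallback is sensible but unproven for choosing assay targets. Two programs can share a bias, and a depleted region several megabases long doesn't identify the responsible enhancer. If 50 kb fails, shortlist broad regions depleted in both maps, and choose enhancers within them on independent functional evidence.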